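A second test protects you only if it can fail differently from the first. Think of timing protein export by freeing a tethered cargo inside cells. Prolonged starvation can delay that cargo while other transport looks normal, possibly by slowing its release. Another cargo on the same tether would be open to the same error.

Or think of counting dairy herds given antibiotics in feed. Mill invoices and farmers' answers can match perfectly while both miss products supplied by veterinarians, which veterinary records reveal. In each case, the useful evidence comes by another route.

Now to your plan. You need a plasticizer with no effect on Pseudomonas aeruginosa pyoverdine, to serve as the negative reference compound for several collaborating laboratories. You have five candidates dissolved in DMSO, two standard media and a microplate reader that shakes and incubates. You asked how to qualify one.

The handiest design would send every candidate through one culture format, where a single masking influence could make all the results agree. Your second medium would be the second cargo, or the interview after the invoice. If wells restrict production, as oxygen limitation plausibly does, you could distribute an inhibitor as a negative control. You need your own version of the veterinary records.

For pyoverdine, that means well-aerated flasks. A plasticizer can look inactive in plates in two media yet remove a quarter or even most of the production in flasks, though this is known from just one strain. Test all five at the intended working concentration, confirming normal growth. Use 5 mL in 50 mL flasks at 180 rpm alongside matched plates, each with solvent controls and at least three biological replicates. Choose a candidate whose density-corrected ratio to control stays near one, with a narrow confidence interval, in both.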